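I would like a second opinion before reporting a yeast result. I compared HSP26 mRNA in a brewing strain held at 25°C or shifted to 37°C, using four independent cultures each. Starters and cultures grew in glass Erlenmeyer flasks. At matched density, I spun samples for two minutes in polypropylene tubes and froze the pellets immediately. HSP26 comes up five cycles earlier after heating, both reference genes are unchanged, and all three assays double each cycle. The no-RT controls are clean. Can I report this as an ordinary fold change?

Your cells grew in glass from the starter onward and met polypropylene only for a quick spin. The vessel becomes a suspect when a low-expression control is grown or held alive in plastic, which can raise the baseline of some genes, as it does for vapA in *Rhodococcus equi*. Your control had no such exposure, so go ahead with the usual calculation.

For each culture, subtract the mean Cq of the two reference genes from the HSP26 Cq to get ΔCq. Subtract the average ΔCq at 25°C from the average at 37°C to get ΔΔCq. Because your assays double each cycle, the fold change is 2^(−ΔΔCq), and your five cycles correspond to 32-fold induction.

Calculate the confidence interval on the cycle scale, counting cultures as the replicates and pairing them if they shared starters. Then convert its limits to fold changes. Report the result with the medium, flasks, harvest density and length of heating. You do not need to grow anything again.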